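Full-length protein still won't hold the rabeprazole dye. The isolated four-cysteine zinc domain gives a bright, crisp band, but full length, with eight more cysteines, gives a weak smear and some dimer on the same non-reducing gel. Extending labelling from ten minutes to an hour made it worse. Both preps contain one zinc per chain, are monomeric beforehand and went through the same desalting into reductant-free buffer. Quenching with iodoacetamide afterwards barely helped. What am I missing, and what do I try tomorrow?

Most likely the extra cysteines are removing the dye. Rabeprazole attaches through a disulfide, which a nearby free thiol can attack, releasing dye and leaving a protein disulfide. That would explain the smear, the dimer and the decline with time. Iodoacetamide afterwards comes too late.

Tomorrow, block first with N-ethylmaleimide (NEM), which is much faster, and leave it in during labelling to catch any thiols freed as the modified site loses zinc. Zinc-bound cysteines largely resist NEM yet still capture the probe, apparently because it is activated right at the metal.

Treat folded protein with 0, 1, 10 and 50 mM fresh NEM for ten minutes at room temperature and pH 7.5, without EDTA. Add probe directly and label for two and ten minutes. Stop in non-reducing SDS buffer containing 20 mM NEM, and load promptly without heating. Protection by zinc is incomplete and varies between sites, so choose the lowest dose that works.

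Take the isolated domain through the same steps, since any dimming there shows that blocking is reaching the zinc site. Include full length without probe to reveal background oxidation, and stain for total protein after scanning.

If blocking restores a crisp band, free thiols were responsible. If the new stop alone does it, the exchange was happening during denaturation. If the smear clears but only the isolated domain labels, the site may be occluded in full length.

Should no blocking dose prove selective, even when added together with the probe, mutate the extra cysteines to serine or alanine, starting with those predicted to be exposed or near the zinc site.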